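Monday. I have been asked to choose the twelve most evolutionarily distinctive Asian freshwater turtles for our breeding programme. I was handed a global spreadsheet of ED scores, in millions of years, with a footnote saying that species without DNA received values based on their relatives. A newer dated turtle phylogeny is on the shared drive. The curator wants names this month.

A quick sort could award places to turtles whose scores mostly reflect how the gaps were filled. The tree-derived values may well hold up, but I can't treat the imputed ones as their equals.

Can I just discount them? No, because the direction depends on the method. Genus means run roughly 40% high, whereas sharing relatives' ED loses a third to a half. Even a hybrid that averages out well may inflate turtles that really lack data. I'll flag every imputed row, including the low ones, and look up the method.

The main job is recalculation. I'll fix the newer topology, constrain missing turtles to their genera, and sample complete dated trees with PASTIS and MrBayes. On each, I'll sum branch length divided by descendant species from root to tip. I'll rank the medians, only then filter to Asian freshwater species, and record how often each makes the twelve.

The evidence on this bias is thin and mixed, so I'll check median log(old/new) for each score type. If recalculation fails, imputed species stay unresolved unless independent divergence dates settle them.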